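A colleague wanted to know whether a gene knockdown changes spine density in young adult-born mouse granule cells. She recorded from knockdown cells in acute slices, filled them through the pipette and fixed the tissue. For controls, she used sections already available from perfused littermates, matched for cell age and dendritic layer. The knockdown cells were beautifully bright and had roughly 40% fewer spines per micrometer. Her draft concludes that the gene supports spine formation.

Most people would first check the labeling, find it excellent and accept the deficit. They might even call it conservative, since slicing can add spines in CA1. However, that gain concerns unpatched neurons of a different type. Immature granule cells that are patched, filled and fixed in slices can yield little more than half the perfused density, however bright they look.

Multiplying her control mean by 0.56 gives a rough expectation for filled cells with no knockdown effect. Her result sits close to it, so preparation alone could explain the whole finding. That multiplier is too thinly supported to serve as a correction.

She needs control cells filled under identical conditions, including time since slicing, filling duration and fixation. She should divide knockdown density by control density within that preparation. Perfusing some knockdown animals would supply a second ratio, which should roughly agree because the preparation seems to lower groups proportionally. Densities from the two preparations must stay unpooled, and the conclusion should wait for a matched comparison.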